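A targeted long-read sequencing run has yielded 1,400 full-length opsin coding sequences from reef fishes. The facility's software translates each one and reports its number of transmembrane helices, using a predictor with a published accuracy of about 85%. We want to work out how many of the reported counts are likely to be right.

Sequences descend from shared ancestors, forming clusters that a predictor tends to get right or wrong together. Therefore accuracy = Σ(cluster's share × accuracy within that cluster).

Benchmarks remove redundancy, keeping every share small. Targeted sequencing makes a few shares huge, so one weakness can dominate. The published 85% therefore cannot supply your answer, even with profiles or a familiar fold.

Measure each term by running several predictors through your pipeline on well-characterized opsins from each large cluster. Labs report conflicting rankings, so this check matters. For final counts, prefer curated annotation or a consensus constrained by experimental topology.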